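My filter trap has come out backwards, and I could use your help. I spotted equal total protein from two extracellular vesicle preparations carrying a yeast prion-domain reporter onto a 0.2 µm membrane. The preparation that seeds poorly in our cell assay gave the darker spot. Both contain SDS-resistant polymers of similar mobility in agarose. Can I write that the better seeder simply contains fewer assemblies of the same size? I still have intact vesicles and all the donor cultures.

That conclusion is premature. The filter favors big aggregates, while the agarose gel loses fragile assemblies and blurs small ones. Your better seeder could be rich in oligomers that both assays miss.

Capture them while the vesicles are still intact. Prepare 10 µL portions in amine-free PBS, matched for reporter instead of total protein. Bring each to 0.005% glutaraldehyde with 5 µL of a fresh 0.015% solution, hold at 37°C for 15 minutes, and stop with 1 µL of 1 M Tris-HCl, pH 8. Only then add SDS sample buffer and denature. Immunoblot a whole 4–12% Bis-Tris gel, with untreated portions alongside, and compare how signal divides among monomer, oligomer bands, and large multimers in repeat harvests.

Your essential control is vesicles from cells with only soluble reporter. They can produce a cross-linked haze absent from their own lysate, so process both. Also sonicate one portion beforehand, since surviving bands argue against mere confinement.

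Even a clear oligomer difference would not prove why seeding differs. Measure particle numbers before proposing that link.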